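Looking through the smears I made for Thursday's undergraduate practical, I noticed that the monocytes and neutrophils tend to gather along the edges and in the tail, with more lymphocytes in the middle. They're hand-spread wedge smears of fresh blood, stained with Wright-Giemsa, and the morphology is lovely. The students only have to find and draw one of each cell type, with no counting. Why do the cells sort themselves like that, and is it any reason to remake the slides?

There's no need to remake them, as that's the normal pattern on a wedge smear. The sorting is mostly down to size. As the spreader draws the blood into a thin film, the larger monocytes and neutrophils get carried along with it and out to the sides, while small lymphocytes are left more evenly through the body. It can bias a differential count, but it does no harm when the task is to find and draw.

You can even turn it to the students' advantage:

- Have them scan at low power, then draw under oil just behind the feathered edge, where the red cells barely touch.
- Send them along the side edges for monocytes and eosinophils, avoiding the very tip, where cells are often distorted or broken.
- Warn them that basophils are usually under 1% of white cells, so a slide may not yield one in the time available. It's worth finding one before Thursday and setting it up on a demonstration microscope.

If you ever make smears for counting, spreading promptly with a quick, smooth stroke and a clean spreader reduces the effect.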